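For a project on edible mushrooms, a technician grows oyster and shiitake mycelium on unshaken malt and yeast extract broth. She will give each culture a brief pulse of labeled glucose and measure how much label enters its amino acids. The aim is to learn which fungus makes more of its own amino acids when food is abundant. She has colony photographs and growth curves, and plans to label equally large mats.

Write each fungus's labeling signal as Y = B + D(r). Here B is its well-fed value, r is the fraction of free amino acids remaining, and D is its response to depletion. The measured contrast is

Y₁ − Y₂ = (B₁ − B₂) + [D₁(r₁) − D₂(r₂)].

She wants only the first term. Equal mat sizes do not ensure equal r, and equal r does not remove the bracket, because each species has its own response. Both cultures must be sampled while D is small. Growth curves cannot establish this, since biomass can increase with r near zero.

It follows that broth composition should set the labeling time. Using one batch and depth, she should pilot both fungi from a tenth to four fifths coverage, remove hyphae and protein, and measure amino acids to obtain r = spent concentration / uninoculated concentration. She should label where both retain similar amounts, roughly half or more, and confirm this in each dish.

Half remaining does not guarantee negligible D. She should also label younger mats and check that no other nutrient is exhausted first.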